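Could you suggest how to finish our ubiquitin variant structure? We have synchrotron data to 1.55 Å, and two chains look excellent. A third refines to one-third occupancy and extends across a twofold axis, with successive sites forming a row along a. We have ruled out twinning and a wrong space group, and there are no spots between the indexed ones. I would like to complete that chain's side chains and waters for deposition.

Reindex as (3h, k, l) and give every reflection in the tripled cell a free-R flag, including unmeasured ones, while preserving existing assignments. REFMAC5 then supplies calculated terms that separate your chain from its superimposed mate, which lowering the contour cannot do.

Use three translated sets of ordered chains and one clash-free third chain, all at full occupancy, checking that the symmetry still holds. Rebuild, regenerating identical ordered copies each round. Validate geometry carefully, since two-thirds of the map terms come from your model. Finally, collapse to the original cell, reset that chain and its waters to 0.33, refine once and deposit.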